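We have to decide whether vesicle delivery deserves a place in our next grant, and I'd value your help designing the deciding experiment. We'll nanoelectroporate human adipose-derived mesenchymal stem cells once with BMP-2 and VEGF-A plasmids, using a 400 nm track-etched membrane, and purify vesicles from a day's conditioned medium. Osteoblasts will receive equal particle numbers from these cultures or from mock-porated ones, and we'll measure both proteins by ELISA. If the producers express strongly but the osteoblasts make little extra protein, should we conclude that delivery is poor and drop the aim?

Shorten the collection to the first 16 h before you let this experiment decide anything. As planned, a weak response could reflect how little mRNA you put on the osteoblasts.

In these producers, vesicle mRNA peaks roughly 8 h after poration and falls rapidly afterwards. Particle release peaks at roughly 12 h, and the late vesicles are poorly loaded. A whole day's pool therefore has lower average loading, and dosing by particle number passes that shortfall to every well. Strong producer expression offers no reassurance, because cellular mRNA remains high beyond a day. Collecting from 0 to 16 h, though not a proven optimum, gives vesicles that produce protein in recipient cells.

I would run it this way:

1. Porate the plasmid and mock cultures, and move both immediately into α-MEM with 2% exosome-depleted FBS at 37 °C.
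2. Harvest both at 16 h, even if they are still releasing abundantly. Expect many particles from the mock cultures too, since poration alone causes a surge.
3. Centrifuge at 2000×g for 30 min. Follow with tangential flow filtration and size exclusion at 4 °C.
4. Count particles and quantify both transcripts by RT-qPCR on DNase-treated vesicle RNA. Include reactions without reverse transcriptase to reveal plasmid carryover.
5. Dose the osteoblasts with equal particle numbers. Record each well's mRNA dose as particles added multiplied by copies per particle.
6. Run your ELISAs and compare the two groups, reading the protein response against that mRNA dose.

Expect step 4 to show clear enrichment over mock vesicles. If loading is poor, collect and replace the medium every 4 h for 24 h and repeat those measurements on each fraction. Then move the window over the vesicle mRNA peak, keeping the release peak if it still carries transcript.

Base the grant decision on the loaded preparation, and keep the aim if it raises osteoblast protein above the mock level. For the first run, book poration for 16:00 and harvest for 08:00 the next morning.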